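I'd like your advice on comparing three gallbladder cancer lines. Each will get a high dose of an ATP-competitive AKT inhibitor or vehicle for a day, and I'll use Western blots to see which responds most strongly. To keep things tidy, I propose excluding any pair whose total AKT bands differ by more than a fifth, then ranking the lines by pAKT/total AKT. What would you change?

Drop the exclusion rule. Sustained treatment with this class can weaken total AKT, as capivasertib does in gallbladder cancer cells, so you might exclude a strongly responding line. A shrinking total band would also push that line up your ranking without any additional pAKT.

Begin with about three independent pilots per line at your intended dose and time, including vehicle and viability wells. Probe both forms of AKT, actin, pS6 and pPRAS40. The last is a direct substrate and guards against changes reaching S6 by other routes.

Normalize each band to actin, then divide by that line's normalized vehicle value. Set cutoffs and the expected pAKT direction separately for each line. It will probably rise, even with the kinase blocked. Any fading of total AKT may reflect antibody binding, so use a second antibody directed away from the phosphorylation sites before reporting protein loss.

Start by keeping all evenly loaded pairs with reduced pS6 and pPRAS40, whether total AKT dips or not, and rank the lines on that downstream suppression.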